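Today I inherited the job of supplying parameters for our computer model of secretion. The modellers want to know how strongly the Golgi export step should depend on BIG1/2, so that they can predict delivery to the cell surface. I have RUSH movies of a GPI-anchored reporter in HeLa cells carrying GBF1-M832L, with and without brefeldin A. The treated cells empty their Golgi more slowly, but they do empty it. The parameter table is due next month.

I could label the remaining export "BIG1/2-independent", but the model would then treat it as normal traffic. When sorting fails, microtubule-dependent tubules can remove cargo apparently unsorted, so fluorescence decay understates the defect. Above all, I need to measure exit without those tubules.

1. I will run vehicle and brefeldin A, each with and without 10 µM nocodazole, started four hours before release and maintained. Stacks must scatter, and controls must still export.
2. I will add 10 µM brefeldin A at release, with cycloheximide present. The GBF1 variant prevents Golgi collapse.
3. In an extra arm, I will wash out brefeldin A after 60 minutes. Export should resume despite the nocodazole.
4. I will image for two hours, mask every stack using a Golgi marker, and measure arrival separately, since late arrival can mimic slow exit.
5. I will fit F(t) = A·exp(−t/τ) + C from the peak, using the post-washout peak where appropriate. For flat traces, I will report the fraction retained.
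6. Across independent experiments, I will compare τ(inhibited)/τ(control) between microtubule conditions. A larger ratio or a complete block in nocodazole suggests a bypass.
7. With microtubules intact, I will look for excess tubules and co-release the cation-dependent mannose 6-phosphate receptor, which normally travels separately. Evidence for mixing comes from few cells, so I need my own observations.
8. I will locate retained cargo with Rab11 and high-resolution imaging, because attached recycling endosomes can fall inside my mask.
9. I will corroborate the drug by knockdown, expecting a delay rather than a block.

If the bypass appears, the model needs a separate route for failed sorting. I must also tell the modellers that nocodazole is nonphysiological. It can establish a role in microtubule-independent export, but it cannot supply the share of normal traffic that depends on BIG1/2.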